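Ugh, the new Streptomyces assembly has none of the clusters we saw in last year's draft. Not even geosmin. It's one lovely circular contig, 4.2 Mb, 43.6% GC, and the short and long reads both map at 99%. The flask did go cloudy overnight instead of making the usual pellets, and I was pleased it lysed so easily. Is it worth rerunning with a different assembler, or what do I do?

Don't reassemble. You've almost certainly sequenced a contaminant, probably Bacillus subtilis or a close relative, which fits the size, GC, overnight cloudiness and easy lysis. Streptomyces would be roughly 7 to 11 Mb, about 72% GC and usually linear.

1. BLAST a 16S gene from the contig to confirm. With 99% of reads mapping, there's no useful Streptomyces coverage to rescue.
2. Streak your stock on SFM and LB. Overnight growth of rods points to a contaminated stock, so purify a leathery, sporulating colony twice, or use an older vial.
3. Regrow in fresh medium with an uninoculated control, expecting pellets in two to three days.
4. Before resequencing, check for mycelium under the microscope and Sanger sequence the prep's 16S against last year's draft.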